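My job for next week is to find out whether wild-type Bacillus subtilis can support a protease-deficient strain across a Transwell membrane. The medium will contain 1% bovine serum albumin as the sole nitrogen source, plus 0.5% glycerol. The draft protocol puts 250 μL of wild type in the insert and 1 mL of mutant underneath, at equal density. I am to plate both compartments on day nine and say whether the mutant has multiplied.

Before labelling plates, I need to count who shares this liquid. Cells are density times volume, so the draft gives 1/(1 + 0.25), or 80% non-producers. With nitrogen available only through proteases, that arrangement can leave both strains without measurable growth for nine days. I could end up dismissing an enzyme that is perfectly shareable.

Swapping the compartments brings the share to 20%, where both strains grow well within nine days, static at 30°C, although yield may still fall short of pure wild type.

Labs don't all see the same effect of non-producers, so I'll check our strains with replicate inserts holding cell-free medium or enough mutant for 20, 50 and 80%, over a constant wild-type inoculum, at two albumin concentrations. Glutamate controls should all grow, and failure there would suggest antagonism or a setup fault. Whether stalled cultures eventually recover is unsettled, so I'll follow growth to its plateau and keep flat wells long after the wild type levels off.

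I'm rewriting the protocol with wild type in the well and mutant in the insert.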